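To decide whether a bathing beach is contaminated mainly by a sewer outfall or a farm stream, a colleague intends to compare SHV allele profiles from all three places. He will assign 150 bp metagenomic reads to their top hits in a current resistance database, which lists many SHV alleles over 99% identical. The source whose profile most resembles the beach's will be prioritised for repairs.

The attribution depends on whether those names represent separate genes. In CARD v3.1.4, OXA-33 and OXA-140, both shortened copies of OXA-4, dominate hits from reads that assemble into OXA-4. SHV in his database might escape this, but if it behaves similarly, several apparently shared alleles could amount to one gene.

He should first align the SHV references, compare lengths and identities, and trace any short entries to the full-length alleles containing them. Keeping ties in a repeat search will expose ambiguous labels. For names, he can assemble each sample and inspect complete genes, reference coverage and runners-up.

A name reached only by tracing has to earn its place. He should separately simulate 150 bp reads from the candidate and each close relative, then run his pipeline. If only the candidate generates the shortened labels, he can try merging them into it, listing them and counting reads once.

He should compare sources using only alleles supported by complete genes or distinguishing reads, report the rest as SHV with any passing candidates, and base no repair priority on family-level matches alone.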